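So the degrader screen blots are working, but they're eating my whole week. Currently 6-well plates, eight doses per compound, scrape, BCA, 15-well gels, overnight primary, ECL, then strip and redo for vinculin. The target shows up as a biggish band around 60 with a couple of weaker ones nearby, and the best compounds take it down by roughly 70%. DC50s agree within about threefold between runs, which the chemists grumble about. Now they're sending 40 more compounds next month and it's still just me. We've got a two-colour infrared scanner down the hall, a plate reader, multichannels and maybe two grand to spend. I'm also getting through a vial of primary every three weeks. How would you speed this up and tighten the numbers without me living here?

I'd move to 96-well cultures, direct lysis and two-colour infrared blots, and run full curves only on compounds that earn them. Screen all 40 at three doses, say 10 nM, 100 nM and 1 µM, adjusted to your series. With controls, that fits on about seven 26-well midi gels.

Seed around 20,000 cells per well and dose by multichannel, keeping DMSO, cell passage range and treatment time consistent. Wash, add 30 to 40 µl of 1x sample buffer with Benzonase and magnesium (or sonicate if it stays viscous), heat in a PCR plate and load 10 to 15 µl. Equal seeding replaces the BCA. Pilot this with your best compound, and go to 48-well plates if the signal is thin.

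Use low-fluorescence PVDF or nitrocellulose, with target in the 800 channel and vinculin in the 700. Cut at about 85 kDa if the primaries share a host. Losing the stripping and ECL should tighten the numbers, but run a twofold lysate series first to confirm both signals are linear. Keep diluted primary at 4 °C in BSA with 0.02% azide, and you'll usually get three to five uses. Spend the money on secondaries, precast gels and, if you can't borrow one, a midi tank, checking that your transfer kit fits.

For the hits, run eight half-log doses in duplicate on two days, with DMSO lanes and a reference degrader on each gel. Fit the plateau freely, exclude hook-effect points, and report Dmax alongside the curve midpoint. With only 70% degradation, the dose leaving 50% is very sensitive to noise. Twofold agreement is a realistic goal.

An in-cell western would be faster, but it counts your extra bands too, so only switch if knockout or knockdown cells show low background and it reproduces your blot curves. If compounds will keep coming for months, an endogenous HiBiT knock-in is the better investment, provided your reader does luminescence, though it's unlikely to be ready next month.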